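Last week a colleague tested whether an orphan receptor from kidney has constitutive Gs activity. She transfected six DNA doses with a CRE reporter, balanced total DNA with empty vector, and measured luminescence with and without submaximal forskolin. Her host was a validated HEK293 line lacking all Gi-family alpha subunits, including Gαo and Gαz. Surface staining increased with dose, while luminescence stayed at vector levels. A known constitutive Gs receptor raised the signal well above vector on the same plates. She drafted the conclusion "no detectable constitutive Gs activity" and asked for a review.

Accept her conclusion after the ordinary checks on the existing data. The experiment answers the question she asked.

A flat CRE titration becomes ambiguous when a receptor can stimulate adenylyl cyclase through Gs while inhibiting it through Gi. The two effects can then grow together and cancel, particularly at an intermediate forskolin concentration. That requires inhibitory G proteins in the cell, and her line has none, not even Gz. There is no Gi signal available to conceal a Gs response. Pertussis toxin would have nothing to uncouple, and adding a high-forskolin series to bring out inhibition would serve no purpose.

Complete the analysis in the usual way.

1. Divide each receptor well's luminescence by the mean of the empty-vector wells from the same plate and treatment. Keep the untreated and forskolin-treated series separate.

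2. Average technical replicates within each transfection. Plot fold response against DNA dose, with confidence intervals based on independent transfections, so readers can see how small an increase could have escaped detection.

3. Put the known Gs receptor on the same axes. Its response shows that these cells can report constitutive stimulation and that the signal had room to rise.

4. Show surface staining alongside the titration, and check her records for cell loss at the highest DNA doses. These address the everyday explanations for a negative result, which are poor delivery to the membrane and unhealthy cells.

5. State the host genotype and the tested expression range in the figure legend.

The final sentence can read, "The receptor showed no detectable constitutive Gs activity in this cell line over the expression range tested." She should keep the claim that narrow, since the assay does not address other G proteins, responses to a ligand or behavior in the kidney. With those details in place, the figure is ready to circulate.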